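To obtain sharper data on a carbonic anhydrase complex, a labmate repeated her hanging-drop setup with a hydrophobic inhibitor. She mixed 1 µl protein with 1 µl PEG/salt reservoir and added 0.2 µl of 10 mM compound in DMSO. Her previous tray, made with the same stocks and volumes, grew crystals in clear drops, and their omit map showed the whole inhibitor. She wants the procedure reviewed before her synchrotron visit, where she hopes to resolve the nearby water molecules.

The procedure is sound, and she should continue with it. A hydrophobic compound delivered in DMSO does deserve a moment's thought, because dilution into a salty drop can make it precipitate heavily enough to prevent crystals. When drops fill with solid, particularly drops containing no protein, a different stock solvent is worth trying.

Her earlier tray settles that question. The same stock at the same dose left the drops clear and produced crystals with inhibitor bound. DMSO therefore delivers enough of this compound under these conditions, at a nominal starting concentration of about 0.9 mM. Moving to a surfactant mixture would introduce ingredients that might disturb crystal growth or lower the free inhibitor concentration, with no solubility problem to solve.

She should let the new drops equilibrate at the same temperature, choose the best single crystals, and cryoprotect and cool them in her usual way. After collecting data, she should calculate a fresh omit map, as for any ligand complex, and then model the waters that the density supports.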